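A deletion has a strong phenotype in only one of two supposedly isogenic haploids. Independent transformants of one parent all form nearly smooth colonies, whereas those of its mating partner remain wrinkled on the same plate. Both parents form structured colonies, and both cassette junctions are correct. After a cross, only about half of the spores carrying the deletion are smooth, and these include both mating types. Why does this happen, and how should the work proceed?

Most likely the parents differ at one modifier locus, unlinked to the deletion or MAT, whose effect is obvious only in the mutant. Independent transformants argue against transformation damage, and smooth spores of both mating types exclude mating type as the main cause.

If these are Σ1278b strains, sequence RIM15 first. MLY40α, unlike its partner MLY41a, has a stop at codon 406 that does little alone but makes tpk2Δ and mga1Δ colonies much smoother. Otherwise, or to confirm it:

1. Score about 20 tetrads from a smooth mutant crossed with a wrinkled mutant. Consistent 2:2 segregation supports one locus.
2. Confirm by PCR that wrinkled mutants lack the coding sequence, since a second gene copy could give this pattern despite correct junctions.
3. Sequence both parents and pools of about 30 smooth and 30 wrinkled mutant spores, looking for cosegregating variants and aneuploidy.
4. Swap the candidate allele between parents to establish causation.

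Compare each mutant with its own parent, but if that parent carries a defective allele, treat its knockouts as double mutants. Make an isogenic pair by switching the intact parent's mating type.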